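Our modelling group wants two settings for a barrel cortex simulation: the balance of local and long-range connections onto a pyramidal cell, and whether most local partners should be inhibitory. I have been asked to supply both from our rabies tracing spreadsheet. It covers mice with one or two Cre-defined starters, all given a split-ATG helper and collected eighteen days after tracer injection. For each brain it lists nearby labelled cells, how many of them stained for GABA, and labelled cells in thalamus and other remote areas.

The natural first move is to turn the spreadsheet totals into proportions and send them over. But I could be building connections into the model that do not exist. Even a split-ATG helper can express enough TVA without Cre for properly pseudotyped tracer to enter, with no detectable tag. Such cells sit near the injection and apparently make too little glycoprotein to label distant partners. At our starter numbers, they could double the local weighting or supply the whole local count.

1. Above all, I need several no-Cre mice with matching virus batches, doses, coordinates and sampling. They must be collected at eighteen days, because labelling builds over time.
2. I will tabulate local non-starter cells (L) and distant cells (D) in experimental brains, and local cells (B) in controls. I will confirm that controls have no distant label and compare the spatial spread between groups.
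3. The first setting will come from (mean L − mean B)/mean D. Resampling animals in both groups gives an approximate interval. I will avoid logarithms, since corrected counts may be zero or negative.
4. I will also compute (L − Bmax)/D per brain, where Bmax is the largest control count. Brains with L no greater than Bmax remain included, flagged as indistinguishable from background locally.
5. For the inhibitory question, I will assume that all background falls among the C GABA-positive cells and calculate (C − Bmax)/(L − Bmax) wherever L exceeds Bmax. I will recommend an inhibitory majority only if this stays above one half.
6. The modellers will get raw, control and corrected values, with a request to run both the mean-subtracted and maximum-subtracted settings.

I must tell them that a few controls do not set a strict ceiling, and that labelled cells are a small, possibly biased sample of inputs. If controls cannot be obtained, I can offer only an upper estimate of the labelling ratio, with no claim of local dominance.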